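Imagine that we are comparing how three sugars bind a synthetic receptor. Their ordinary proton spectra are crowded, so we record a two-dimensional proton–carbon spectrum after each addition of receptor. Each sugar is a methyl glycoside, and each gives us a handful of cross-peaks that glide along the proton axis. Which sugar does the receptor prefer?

Pick one cross-peak per sugar, and your pick may determine the winner. So fit every proton alone first, just to see what you have. Wild Kd values often belong to peaks that barely move or never level off. Then fit one Kd to all of a sugar's curves, which favors the big shifts, and rank on that, showing the individual values too. If big, saturating shifts disagree, report them separately instead. Now drop each proton in turn. Believe only an order that survives, and if it matters, test it with another technique.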